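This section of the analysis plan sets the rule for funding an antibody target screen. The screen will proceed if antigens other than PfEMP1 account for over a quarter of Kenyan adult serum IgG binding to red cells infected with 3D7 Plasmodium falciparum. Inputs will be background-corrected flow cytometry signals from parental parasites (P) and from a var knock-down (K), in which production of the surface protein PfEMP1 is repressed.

K/P alone will not decide funding, because in 3D7 the knock-down keeps around twice the IgG binding that remains after deletion of the PfEMP1 transport protein SBP1. A residual of 30% could thus become 15% on changing baselines.

We will also measure T, the signal from a matched SBP1 knockout. Failing that, T will come from knock-down cells given mild trypsin (10 µg/mL, TPCK-treated, 15 minutes, 37 °C), provided this treatment lowers parental binding. We will present K/P and T/P if they differ, fund the screen if both exceed 0.25, and defer it otherwise.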